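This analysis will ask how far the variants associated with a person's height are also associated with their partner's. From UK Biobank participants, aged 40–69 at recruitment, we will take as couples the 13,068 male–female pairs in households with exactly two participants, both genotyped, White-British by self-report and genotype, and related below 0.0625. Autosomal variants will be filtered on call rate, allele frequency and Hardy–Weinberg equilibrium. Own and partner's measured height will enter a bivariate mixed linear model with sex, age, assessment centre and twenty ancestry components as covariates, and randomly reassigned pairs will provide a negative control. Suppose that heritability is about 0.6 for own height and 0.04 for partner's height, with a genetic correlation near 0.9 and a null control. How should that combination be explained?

Partners resemble each other in height, typically with a correlation of roughly 0.25. An allele that makes its carrier taller therefore also predicts a slightly taller partner. If pairing depends on height itself, each variant's association with partner's height is about a quarter of its association with own height, in standardized units. The expected partner-height heritability is then 0.25² × 0.6, or about 0.04. Since the two sets of effects are proportional, the expected genetic correlation is near one.

One concern is that sharing an address does not prove partnership. However, unrelated opposite-sex pairs aged 40–69 who live together and both enrol will overwhelmingly be couples. If as many as 5% were housemates paired without regard to height, the associations would shrink by 5% and partner-height heritability by about 10%, or 0.004. The genetic correlation would barely move, because its numerator and denominator shrink together. Such misclassification could neither create this pattern nor materially alter it.

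Shared geography or ancestry could also make partners similar, and unrestricted reassignment would destroy that similarity too, so the null control does not exclude it. Yet the ancestry restriction, assessment centre and twenty components should remove much of it, and the remainder is unlikely to approach the size needed to explain the result.

The combination is best explained by ordinary assortative mating on a highly heritable trait. Largely the same variants are associated with both heights, with much weaker associations for the partner's. A high correlation and a low heritability are compatible because the first describes how well the effects align and the second how much variance they explain. With a heritability as small as 0.04, an estimate of 0.9 is unlikely to be distinguishable from one, while the null control shows that the signal depends on the actual pairings. An adjusted couple correlation near 0.25 would confirm the arithmetic, and no separate variants for height preference are required.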